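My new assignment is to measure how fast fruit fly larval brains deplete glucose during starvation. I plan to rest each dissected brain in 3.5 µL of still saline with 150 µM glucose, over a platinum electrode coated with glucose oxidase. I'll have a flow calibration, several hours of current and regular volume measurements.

Most people would simply apply the calibration, but I expect lingering peroxide from the enzyme to masquerade as extra glucose. Not every setup suffers much, so I'll check brain-free drops and enzyme-free coated electrodes first.

Given strong interference, I'll subtract background, multiply by present volume over starting volume, and fit a sum of two exponential decays. That may separate peroxide clearance from glucose depletion, with the faster rate tentatively counted as depletion by brain and sensor together. I'll also assay saline harvested at several times, and keep the fit only if it matches.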